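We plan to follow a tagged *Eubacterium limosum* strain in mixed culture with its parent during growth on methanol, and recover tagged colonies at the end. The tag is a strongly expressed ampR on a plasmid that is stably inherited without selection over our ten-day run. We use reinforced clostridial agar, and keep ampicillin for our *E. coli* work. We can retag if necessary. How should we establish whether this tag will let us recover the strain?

Losing the tag during the run would normally be my first question, but your plasmid's stability answers it.

Be careful about letting the reagent that happens to be in the freezer decide the matter. A tag is only selectable in combination with a particular agent and medium, and a poor combination looks exactly like a useless tag. On ampicillin agar, expect your two strains to behave alike, which would persuade you to retag needlessly.

In *E. limosum*, ampR can fail on those plates and still protect in broth or against the related drug carbenicillin, so try both before replacing it. Why it does so isn't known. Since you need colonies, concentrate on carbenicillin agar, where the parent stops at about 15 µg/ml and marked cells grow up to about 25. Your *E. coli* habit of 50–100 µg/ml would suppress both.

Those limits come from one strain, so plate each pure culture at 5, 10, 15, 20, 25 and 35 µg/ml. Use dilute suspensions, because heavy spots can flatter resistance. Titrate both drugs separately in broth as well, in case you need an enrichment step. Finally, plate a known mixture at your best dose, probably 20–25 µg/ml, and check by PCR that the colonies carry the tag.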